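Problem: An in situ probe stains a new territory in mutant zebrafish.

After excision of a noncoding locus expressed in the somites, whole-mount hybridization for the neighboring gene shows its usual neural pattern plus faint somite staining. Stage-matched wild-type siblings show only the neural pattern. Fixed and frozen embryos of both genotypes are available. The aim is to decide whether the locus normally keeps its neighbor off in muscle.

Possible cause: A probe detects complementary RNA regardless of where that RNA began. Excision can remove transcript ends on either strand while sparing an unmapped somite promoter. Its lengthened RNA may cross the probe target, even in a divergent neighbor, and mimic gene activation. Repeating the stain cannot distinguish the two.

What to do: Prepare stranded RNA-seq from trunks of both genotypes. The essential comparison is unique-read coverage on each strand across the locus and both adjacent genes, magnified to show intergenic signal. Map wild-type starts and ends, pick out transcripts that lose only their downstream portion, and see whether they reach the probe region in mutants.

Compare stranded counts in retained windows before and after the excision. Assemble mutant reads, then confirm any junction-to-neighbor product by strand-specific RT-PCR. Tissue where the promoter is off should lack it.

Interpretation: A continuous product leaves normal repression unproven. Attribute the pattern to the allele, and insert a terminator to test causation. This artifact's prevalence is unknown, but adequate coverage without an extension makes it unlikely.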